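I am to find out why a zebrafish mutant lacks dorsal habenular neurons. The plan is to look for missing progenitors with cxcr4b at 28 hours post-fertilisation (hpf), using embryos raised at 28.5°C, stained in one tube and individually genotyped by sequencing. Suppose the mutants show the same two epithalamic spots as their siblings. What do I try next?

Most people would wonder whether I had any homozygotes, but sequencing each embryo settles that. What bothers me is that my only evidence for these cells' identity would be one transcript. Genes get reused across lineages, and a marker that is dependable at one age may highlight different cells at another. In young fly larvae, the "surface glia" driver moody-GAL4 also works in deeper glia, whose contributions can then be misattributed.

Who else expresses cxcr4b here? Pineal projection neurons do, and at 28 hpf they make up most of those spots. They can survive a complete failure of habenular progenitors, which normally show only a few left-sided cells by then, if any. I could waste months chasing a late differentiation defect in cells that never formed.

So I'll repeat at about 36 hpf, with fluorescent cxcr4b, HuC/D and a nuclear stain. I'll trace the pineal in dorsal confocal sections and score each habenula apart from it, trusting an absence only if essentially all stage-matched siblings are positive. Then I'll confirm with brn3a at 48 hpf.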